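A behavioural scientist would naturally assume that using every trial best reveals how mice respond to mistakes. Yet engaged mice tend to change sides after an error, while disengaged mice keep choosing one side. Pooling erases or even reverses the switching. Including more can reveal less when the parts behave differently.

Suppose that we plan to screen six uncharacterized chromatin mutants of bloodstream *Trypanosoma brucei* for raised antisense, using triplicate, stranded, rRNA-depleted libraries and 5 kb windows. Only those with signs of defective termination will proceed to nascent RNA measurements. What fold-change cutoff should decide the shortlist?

Any cutoff would be applied to a pool, where unresponsive members weaken the signal. Polyadenylated antisense may resemble the engaged trials, and background antisense the remainder, although a steady background can only shrink an effect. Mutants with local defects could score near one and be discarded.

Depletion reveals the broad increase after histone H4v loss, but overlooks the peaks that poly(A) selection shows after base J loss, probably because it retains 10–100 times more baseline antisense. Unlike trials, these reads cannot be sorted afterwards, so separate at the bench. Make both stranded library types from each RNA, set cutoffs against replicate variation within each, and advance any mutant with reproducible termination-site peaks or unit-wide increases in either.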